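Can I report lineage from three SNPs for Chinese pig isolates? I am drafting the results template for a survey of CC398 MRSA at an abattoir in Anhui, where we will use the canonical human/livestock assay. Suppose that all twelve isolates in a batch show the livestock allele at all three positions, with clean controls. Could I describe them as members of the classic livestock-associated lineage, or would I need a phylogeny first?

These alleles are inherited along one branch of CC398, the classic livestock lineage, and the assay detects membership of that branch. The difficulty in China comes with "human" calls, which also cover a separate, mostly animal clade. Those need a regional tree and a gene screen before anyone assigns a source. Your batch would have livestock calls throughout, and the SNPs identify that lineage correctly, including in Chinese pigs. You need no phylogeny for this statement, so report all twelve as classic livestock-associated CC398.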